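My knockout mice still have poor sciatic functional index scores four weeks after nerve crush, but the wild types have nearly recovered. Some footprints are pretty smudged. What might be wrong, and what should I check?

The knockouts may really be recovering slowly, but rule out bad prints first. Toe dragging, curling and chewed toes all distort the index, and because impaired feet smudge most, discarding those prints biases the result. Inspect the paws and ankle movement, then film the mice from below on a clear walkway. Measure at least three clean steps per side, blinded, using the mouse formula. If they won't walk steadily, use static toe spread, and check uninjured knockouts for a baseline difference.

If the deficit holds, the likeliest causes are slow axon regrowth, poor remyelination and failed endplate reinnervation. The quickest way to separate them is to record compound muscle action potentials from the foot on both sides. Small responses suggest too few reconnected axons, while disproportionately slow conduction suggests a myelin problem. Normal responses point back to contracture or pain.

Follow some mice to six or eight weeks to distinguish delay from failure. From the rest, collect distal nerve for axon counts and g-ratios, weigh the gastrocnemius, and stain endplates with bungarotoxin, neurofilament and synaptophysin. Plentiful axons with empty endplates would place the fault at the junction.

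Next time, keep the surgeon blinded and use the same forceps, site and crush duration. Mark the site with carbon, so you can measure early regrowth with SCG10 staining at day 3.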